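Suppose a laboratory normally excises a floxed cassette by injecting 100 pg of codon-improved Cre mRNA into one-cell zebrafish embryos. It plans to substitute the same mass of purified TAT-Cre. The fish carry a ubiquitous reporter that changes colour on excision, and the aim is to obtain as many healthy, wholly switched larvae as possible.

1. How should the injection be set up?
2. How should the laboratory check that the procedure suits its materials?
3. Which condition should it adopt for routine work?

1. Raise the dose to 1–2 ng of protein, beginning with 2 nL at 1 µg/µL. The planned 100 pg delivers too little Cre and gives no detectable recombination, even though that mass of mRNA works. At 0.5 ng, most larvae are mosaic. At about 1 ng, roughly two thirds of carriers are both healthy and fully converted, with early survival and development like those of controls. These amounts are nominal and the true requirement could be double, which is the reason to begin at the top of the range. Inject into the cell itself. Despite the TAT tag, protein loaded inside the chorion gives no detectable conversion.

2. Another preparation or locus may need a different amount, so divide one clutch among four doses and a mock injection. Calibrate the drop to 2 nL and use solutions of 0.25, 0.5, 1 and 2.5 µg/µL to deliver 0.5, 1, 2 and 5 ng. Count dead and malformed embryos on day 1. On day 4, score a carrier as fully converted only if its original colour has disappeared, because mosaics display the new colour too. Test a few larvae by PCR for the unrecombined allele. Expect a minority to remain incompletely converted even at a good dose.

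3. Judge each dose by its yield of larvae that are both healthy and fully converted. Looking only at conversion among survivors favours excessive doses. At 10 ng every healthy larva converts, but about half the embryos die or are malformed, compared with a background loss of about a quarter. Toxicity could begin anywhere between 1 and 10 ng, so the health count matters throughout the series. Since this laboratory wants the greatest number of usable larvae, it should start at 2 ng and move only if another dose in the series yields more of them.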